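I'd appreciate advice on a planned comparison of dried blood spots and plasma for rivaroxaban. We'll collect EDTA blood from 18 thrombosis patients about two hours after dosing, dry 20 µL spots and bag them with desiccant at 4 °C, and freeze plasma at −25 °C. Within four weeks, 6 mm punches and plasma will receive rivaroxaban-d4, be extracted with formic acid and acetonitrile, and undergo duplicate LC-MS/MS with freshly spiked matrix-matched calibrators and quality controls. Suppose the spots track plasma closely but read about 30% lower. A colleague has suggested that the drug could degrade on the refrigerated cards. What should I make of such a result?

Rivaroxaban is a fairly stable molecule, and cold, dry storage slows hydrolysis and enzyme activity, so losing 30% within four weeks is unlikely. Such decay would also tend to loosen the tracking if cards were stored for different times. Meanwhile, a gap this size is expected without any loss. The drug is largely bound to plasma proteins, and red cells occupy roughly 40–45% of blood, so whole blood should read around 60–70% of plasma.

Read the result as ordinary blood–plasma partitioning. The spots look like a useful substitute, with a factor of about 1.4 converting them to plasma concentrations, provisionally given only 18 patients sampled near peak.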